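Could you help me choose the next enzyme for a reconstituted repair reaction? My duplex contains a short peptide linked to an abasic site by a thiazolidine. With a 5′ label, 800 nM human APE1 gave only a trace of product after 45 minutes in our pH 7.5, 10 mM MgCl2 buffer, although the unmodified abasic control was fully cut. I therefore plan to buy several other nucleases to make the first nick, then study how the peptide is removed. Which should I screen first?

First, retest APE1 with 0.1 mM MgCl2 at pH 6.8, because you may already own the enzyme you need. High magnesium suppresses incision of this adduct even near micromolar enzyme, while ordinary abasic sites are cut readily. The pH has a smaller effect.

1. Prepare 30 mM HEPES-NaOH pH 6.8 with 0.1 mM MgCl2 and, for comparison, 20 mM HEPES-NaOH pH 7.5 with 10 mM MgCl2. Both need 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. Add up the EDTA from your stocks, since it can consume the lower magnesium dose.

2. For each 10 µl reaction, anneal 60 fmol of labelled strand to 200 fmol of complement for ten minutes at 4°C. Use it immediately, as duplex formation speeds reversion to abasic DNA.

3. At 30°C, test 0.1 to 600 nM APE1 and sample at 0, 5, 10, 20, 30 and 40 minutes. Expect a plateau around 10–20 nM. Above it, only longer incubation should help.

4. Alongside, run abasic and undamaged duplexes, adduct in low magnesium without enzyme, and adduct with enzyme and 10 mM EDTA replacing magnesium.

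5. Resolve the samples by 20% urea-PAGE and quantify the adduct as a fraction of each lane. Your trace product could simply be cleaved abasic contaminant. The slope of ln(fraction remaining) against time is −k, and the half-life is 0.693/k. Fit any faster early phase separately.

6. Switch to a 3′ label and look for a fragment running behind the abasic product. This shows that the peptide remains attached and excludes exonuclease pausing as the explanation.

If adduct loss exceeds the controls and that fragment appears, use APE1's product for your removal experiments, noting the buffer. This would not demonstrate repair in cells. Buy other nucleases if both buffers fail despite excess enzyme, long incubation and a cleaved abasic control.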